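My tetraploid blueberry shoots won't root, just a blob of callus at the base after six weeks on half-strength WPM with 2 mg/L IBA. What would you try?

My best bet is too much auxin for too long. Cut back to clean stem, give 2 mg/L IBA for just seven days, then move to hormone-free half-strength WPM at pH 5.0 with 1 g/L activated charcoal.

Alongside that, try rooting ex vitro, which blueberries often prefer. Dip 3 to 4 cm tips in 1,000 ppm IBA for five seconds and stick them in moist, unlimed peat and perlite under a dome at 22 to 24 °C. Allow six to eight weeks.

If both fail, suspect cytokinin carryover, especially if the shoots are bushy or glassy, and give them a month without hormones before retrying. Ten shoots per treatment should reveal any big difference. Keep each line multiplying until you have plants established.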